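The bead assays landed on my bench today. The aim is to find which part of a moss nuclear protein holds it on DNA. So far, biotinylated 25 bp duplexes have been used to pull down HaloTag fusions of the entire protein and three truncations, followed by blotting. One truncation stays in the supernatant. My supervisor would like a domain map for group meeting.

That missing band has two readings. Perhaps I've lost the only binding site, or perhaps another remains with Halo in its way. The entire protein could shrug off that obstruction, so using Halo everywhere settles nothing.

I need pull-downs of untagged versions, detected with an antibody against a retained region. Otherwise I'll switch Halo to the other terminus on every construct. I'll load beads with 20, 40 or 60 bp DNA too, since extra room for contacts could change which fragments stick. Only losses that survive both changes get marked "essential" on my map.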